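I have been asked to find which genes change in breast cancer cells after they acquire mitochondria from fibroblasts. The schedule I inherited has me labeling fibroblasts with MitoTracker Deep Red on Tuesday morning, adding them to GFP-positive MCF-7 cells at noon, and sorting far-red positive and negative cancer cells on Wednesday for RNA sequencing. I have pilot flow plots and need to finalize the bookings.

The natural move is to gate on the pilot plots and sort. But freshly rinsed fibroblasts still release dye, which stains the cancer cells' own mitochondria. My gene list could end up describing cells that take up dye well.

So staining moves to Monday, giving the fibroblasts 24 hours to shed dye. I will use 100 nM for 20 minutes at 37°C, rinse with PBS, wash five times with medium and leave them attached in dye-free medium. On Tuesday I will rinse, harvest, wash the pellet twice and mix 1:1.

That interval has only limited support from microscopy, so I need to test it on the sorter. Each run gets recipients kept beneath stained or unstained donors in 0.4 µm inserts throughout. Their positive percentages and medians should match while stained donors stay bright.

Dye could still cross contacts. Before paying for libraries, I want confocal evidence of discrete labeled mitochondria inside sorted cells, and I will confirm key findings using donors with a mitochondrial fluorescent protein.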